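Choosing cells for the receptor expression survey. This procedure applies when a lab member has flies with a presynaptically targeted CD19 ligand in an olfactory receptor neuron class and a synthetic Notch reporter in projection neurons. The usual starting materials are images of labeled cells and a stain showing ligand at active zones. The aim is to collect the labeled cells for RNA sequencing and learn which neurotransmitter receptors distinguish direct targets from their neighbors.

1. Test the ligand against known non-partners before collecting anything. Neurexin, syntaxin, Dpr10 and DIP-gamma fusions can look presynaptic yet label unconnected cells, probably at nonsynaptic contacts. Those cells would contaminate the target expression profile.
2. Begin with neuronal synaptobrevin and syndecan fusions and a receptor bearing neuroligin's intracellular domain. These can trace selectively, even though syndecan is visible along axons.
3. Use one donor class, receptor in projection neurons of many glomeruli, and a membrane reporter, so that dendrites can be assigned.
4. Count labeled uniglomerular cells belonging to other glomeruli, and reject any ligand that exceeds driverless background. This is the deciding step. Tally multiglomerular cells separately, because they may be real partners.
5. Check expected cell numbers and stain for tagged receptor, because missed partners would contaminate the neighbor pool.
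6. Repeat step 4 after any dose change, since extra ligand could reduce specificity.
7. Run this check for each project, because the evidence is narrow and labs disagree. Describe newly identified targets as candidates until paired recordings or electron microscopy confirm them.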